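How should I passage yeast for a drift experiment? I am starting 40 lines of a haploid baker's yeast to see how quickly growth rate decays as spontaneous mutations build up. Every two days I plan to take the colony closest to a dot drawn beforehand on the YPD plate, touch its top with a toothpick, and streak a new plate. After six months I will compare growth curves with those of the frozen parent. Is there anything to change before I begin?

Change the toothpick step. Your dot randomizes which colony continues, but you always take cells from its middle. Starved interior cells are thought to be selected for endurance and rim cells for speed, and you would apply the same filter about ninety times. Expect center picking to give slower, hardier lines than rim picking, so some of your "decay" could be adaptation.

Keep the dot and the fixed 48 hours. Scoop up the complete colony, margin included, and vortex it in 1 mL of sterile phosphate-buffered saline until the clumps are gone. Streak promptly from that tube, at a dilution you have found to give separate colonies. Every living cell then has the same chance of continuing the line.

Occasionally plate dilutions to count viable cells per colony, N, and express the decline per generation, using log₂N generations per passage. Faster mutants will still gain somewhat during colony growth.

The evidence for the position effect is limited and comes from E. coli. To learn its size in yeast, carry some center-picked and rim-picked lines alongside.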